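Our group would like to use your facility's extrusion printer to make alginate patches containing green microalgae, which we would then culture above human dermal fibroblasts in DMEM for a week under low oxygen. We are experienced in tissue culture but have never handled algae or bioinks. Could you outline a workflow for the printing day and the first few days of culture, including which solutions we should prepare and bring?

We suggest printing heat-tolerant Chlorella sorokiniana in 3% alginate with 9% methylcellulose.

1. Bring an actively growing culture, sterile 3% alginate in saline, autoclaved methylcellulose powder, sterile 100 mM calcium chloride, saline, TAP algal medium, culture inserts and DMEM without streptomycin or antifungals, which can harm algae.
2. Mix the alginate and methylcellulose and allow two hours for swelling.
3. Pellet the algae (1,000 g, five minutes) and fold in 10 million per gram.
4. Print 1 mm thick grids, crosslink for ten minutes and rinse twice in saline, avoiding PBS.
5. Allow two days' recovery in illuminated TAP.
6. Transfer to inserts above the fibroblasts and start hypoxia with 5% CO2 and red light (about 50 µmol photons/m²/s).

Feed every two days with hypoxia-equilibrated DMEM, check for lamp heating, and include dark and algae-free controls.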